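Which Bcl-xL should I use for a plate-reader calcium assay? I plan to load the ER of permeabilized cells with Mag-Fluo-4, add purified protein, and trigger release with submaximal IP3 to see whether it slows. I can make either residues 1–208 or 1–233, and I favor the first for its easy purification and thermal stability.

Choose 1–233. Despite its stability, anchorless Bcl-xL misses the IP3R1 inhibition that full-length gives at 1 µM in nuclear patches, even though purified anchorless Bcl-2 works. Check for a clipped tail by isoelectric focusing or intact mass, then verify that your prep restrains Bax on liposomes.

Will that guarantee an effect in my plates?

No. The anchor requirement isn't established in permeabilized cells, so run both proteins at matching concentrations alongside vehicle. Go higher before dismissing the short one, though that may not rescue it. Make full-length your default.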